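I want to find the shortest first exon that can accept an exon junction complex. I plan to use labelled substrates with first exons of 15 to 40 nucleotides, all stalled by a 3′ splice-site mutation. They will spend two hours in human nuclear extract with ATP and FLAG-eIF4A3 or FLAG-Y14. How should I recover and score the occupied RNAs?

You need to remove a loose background while keeping a firmly attached signal. Harsh treatments tend to be dismissed for such jobs, although anchored things often come through them. A brief dip in near-boiling water clears gut fluorescence from nematodes, by an unknown mechanism, while membrane-anchored reporters generally stay bright.

Your background is eIF4A3 that has joined a stalled spliceosome without being deposited. If you keep everything gentle to protect the complex, even the shortest substrate will come down with that bait, and you will set the minimum too low.

The deposited form is remarkably tough. MAGOH–Y14 locks eIF4A3 shut around RNA before exon ligation, and the assembly survives 1% Empigen BB without crosslinking. Even Y14, whose hold is indirect, still recovers the RNA. Merely recruited eIF4A3 lets go.

Split each reaction between mild buffer and the same buffer with 1% Empigen during binding and all washes. Digest with proteinase K, extract the RNA, and run it beside about 12% of the input. Subtract tag-only background and normalise to input. Count a length as occupied when both baits recover it in Empigen.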